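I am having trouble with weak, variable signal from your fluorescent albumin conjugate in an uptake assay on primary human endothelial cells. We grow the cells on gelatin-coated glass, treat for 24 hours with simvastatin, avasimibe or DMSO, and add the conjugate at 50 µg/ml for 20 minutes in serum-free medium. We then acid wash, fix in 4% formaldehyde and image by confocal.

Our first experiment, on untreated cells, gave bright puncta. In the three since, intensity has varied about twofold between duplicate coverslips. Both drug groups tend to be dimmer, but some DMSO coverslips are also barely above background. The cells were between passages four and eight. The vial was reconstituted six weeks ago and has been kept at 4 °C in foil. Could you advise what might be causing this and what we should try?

The likeliest cause is deterioration of the reconstituted conjugate. Over six weeks at 4 °C, albumin conjugates can aggregate or become contaminated, giving weak, uneven uptake. We suggest reconstituting a fresh vial and storing single-use aliquots at -20 °C, protected from light. Before use, spin at about 12,000 g for 10 minutes and make one warm labelling mix from the supernatant for all coverslips.

The next possibility is the cells. Primary endothelial cells often change by passage eight, and uptake depends on confluence, so patchy gelatin or uneven seeding can make duplicates differ. Use passages three to five from one donor, at the same confluence each time. Rinse and incubate in serum-free medium for 30 to 60 minutes before labelling, keeping the drugs present, because residual albumin competes with the conjugate. Please also check that this medium contains no BSA.

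Handling could also explain the differences between duplicates. Keep the plate at 37 °C during uptake, stagger additions so that each coverslip gets exactly 20 minutes, and stop with ice-cold PBS containing calcium and magnesium. Keep acid washes cold, brief and identically timed, then return to neutral pH before fixing.

To separate these causes in one experiment, compare old and fresh conjugate on untreated early and late passage cells, in triplicate with fixed confocal settings. Include an unlabelled coverslip and a 4 °C uptake control. Recovery with fresh conjugate implicates the stock, while dimness only at late passage implicates the cells. If replicates still vary, compare with and without the acid wash and look for cell loss. If everything is dim, try 100 to 200 µg/ml for 30 minutes.

The lower signal with the drugs may be real, since both can alter membrane cholesterol, on which caveolar uptake depends, but judge this once the controls are consistent, with DMSO matched at 0.1% or less. Should a fresh vial also fail, please send us the lot number and representative images.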